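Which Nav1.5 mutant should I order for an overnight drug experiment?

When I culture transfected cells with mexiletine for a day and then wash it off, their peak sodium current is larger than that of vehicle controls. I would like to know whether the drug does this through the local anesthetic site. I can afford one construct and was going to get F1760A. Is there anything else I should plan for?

Order Y1767A instead. F1760 dominates acute block, but the slow increase with mexiletine survives F1760A and disappears with Y1767A. With only F1760A, you could wrongly dismiss the whole site. The proposed explanation is that, in conformations the channel may adopt during trafficking, Y1767 faces a fenestration and binds neutral mexiletine, which seems too small to touch F1760 as well.

Split every wild-type and mutant transfection between vehicle and 100 µM mexiletine for 24 hours, then wash out. Record in about 15 mM external sodium, holding near −140 mV, and confirm that both constructs are fully available there.

For each construct, divide treated peak current density by vehicle density. Expect more than one for wild type and about one for Y1767A. Test the construct-by-treatment interaction with cells nested within transfections, using pilot variance to choose your numbers.

The evidence is thin and includes no direct binding measurements. Y1767A might also change folding or gating, so inspect its untreated currents, and treat a lost response as support for a binding requirement rather than proof.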